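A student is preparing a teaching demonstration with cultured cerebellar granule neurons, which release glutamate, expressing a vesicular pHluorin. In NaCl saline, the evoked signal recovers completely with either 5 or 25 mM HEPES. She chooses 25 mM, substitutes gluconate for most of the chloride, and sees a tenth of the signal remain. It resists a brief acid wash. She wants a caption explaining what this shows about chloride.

**Has she already ruled out an effect of HEPES?**

No, because she varied it only with chloride present. After chloride replacement, final pH can become sensitive to buffer trapped during endocytosis. The proposed reason is that chloride efflux supports glutamate entry, which balances the charge of pumped protons. Without that support, proton delivery is limited and buffering determines how far pH falls. Acid resistance shows only that the signal is internal.

**What should she record next?**

She should cross chloride, gluconate and non-buffering methanesulfonate with 5 and 25 mM HEPES, fitting each recovery with a free plateau. To separate acidification from retrieval, she should also quench surface fluorescence with pH 5.25 MES saline straight after stimulation and fit the remaining decay, sampled at about 5 Hz.

**What can the caption claim?**

It can credit chloride only with effects shared by both substitutes at both buffer levels. If reduced HEPES or methanesulfonate removes the plateau while slowing persists, it should read, "Chloride accelerates acidification, and the plateau depends on buffering." That expectation rests on sparse hippocampal evidence, so she must confirm it in granule neurons.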